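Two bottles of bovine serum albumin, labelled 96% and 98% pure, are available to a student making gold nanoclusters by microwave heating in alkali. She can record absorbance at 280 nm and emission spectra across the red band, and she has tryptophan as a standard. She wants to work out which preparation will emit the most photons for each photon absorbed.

In a dilute solution, absorbed light is proportional to absorbance A. Integrated emission I is therefore proportional to A × QY, with a collection factor of 1/n² for refractive index n. Dividing by the same expression for a reference r cancels the instrument constant:

QY = QYr × (I/Ir) × (Ar/A) × (n/nr)².

Yield itself reflects competition between emission and nonradiative loss, so the template matters. Purity has the largest effect: expect the 96% grade to sacrifice nearly a third, possibly because other proteins compete for gold. Defatting might seem helpful because it eases unfolding, but hot alkali unfolds either form about equally. It also removes fatty acids that improve emission, perhaps by stiffening the clusters' surroundings or lowering their polarity. That mechanism is unproven.

The procedure follows from this.

1. Select ≥98% BSA, not defatted, for use as supplied. For the highest yield, select ≥98% defatted BSA and restore six palmitic acids per protein, which adds about a quarter.
2. Convert moles to mass: palmitic acid = 6 × BSA mass × 256/66,400. Thus 40 mg requires 0.93 mg, or 62 µL at 15 mg/mL in ethanol, added before or directly after synthesis.
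3. Combine 1 mL of 40 mg/mL BSA with 1 mL of 10 mM chloroauric acid for 90 seconds. Stir in 0.2 mL of 1 M NaOH for 90 seconds, heat at 150 W for 10 seconds and wait 20 minutes.
4. Because the evidence covers one supplier and recipe, divide a fresh, unsupplemented batch among 0, 1, 2 and 6 equivalents, holding ethanol constant. Benefits beyond six are unestablished.
5. Read dilute, equally aged samples, since intensity changes during storage. Excite at 280 nm, integrate the band near 650 nm without the protein fluorescence, and apply the equation with QYr = 0.12.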